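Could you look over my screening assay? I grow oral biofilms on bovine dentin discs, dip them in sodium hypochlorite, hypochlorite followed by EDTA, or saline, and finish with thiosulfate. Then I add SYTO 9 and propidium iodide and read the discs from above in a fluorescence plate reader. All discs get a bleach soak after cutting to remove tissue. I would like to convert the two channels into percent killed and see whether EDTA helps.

A direct conversion could credit EDTA with extra killing when it has only added erosion. Dentin damaged by hypochlorite can fluoresce red after staining even when sterile, and EDTA worsens the damage. Your reader pools that light with the bacterial signal. Thiosulfate stops the chemical reaction but cannot repair collagen.

Start with fresh discs and drop the bleach soak, which compromises even your saline group. Clean mechanically, remove the smear layer with brief, sonically activated 17% EDTA, and wash in ultrapure water.

Next, give every treatment its own sterile discs, processed, stained and read exactly like the colonized ones. Include untreated discs with and without biofilm too. The effect rests on limited, largely qualitative microscopy evidence, so these blanks are how you learn its size in your assay.

If treated blanks are appreciably redder than untreated blanks, expect red/(red + green) to exaggerate killing. A plate reader cannot tell cells from matrix, so label that ratio confounded. Recover bacteria from parallel discs and let colony counts, which this staining cannot affect, decide whether EDTA helps.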